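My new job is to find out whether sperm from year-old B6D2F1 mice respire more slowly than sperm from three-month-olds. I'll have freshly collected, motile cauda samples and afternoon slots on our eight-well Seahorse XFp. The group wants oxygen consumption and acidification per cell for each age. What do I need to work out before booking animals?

My instinct is to stick swimming cells down, but these don't need it. Around 8 × 10⁶ loose sperm in 200 µl give steady readings over about 50 minutes, apart from the first two cycles. That sounds crowded enough to exhaust the oxygen. It does dip sharply during measurement, but comes all the way back during mixing and waiting, which may be why the rates hold.

Why so many? The argument is that the instrument encloses only 2 µl, a hundredth of an evenly filled well. I'll budget two mice per plate.

At the bench, I'll adjust to 100 × 10⁶/ml and put 80 µl in each of six wells, with two left blank. I'll centrifuge at 1,300 × g for a minute in each orientation and take off the supernatant. Every well then gets 200 µl of modified Tyrode's at pH 7.4 and 37°C, made with NaCl instead of HEPES and bicarbonate, and I'll resuspend the pellets. After 12 minutes of equilibration, each cycle will mix for two minutes, wait for one and read for three. My baseline is the mean of cycles three through six.

The denominator needs the most care. Using all eight million would make an even suspension's per-cell rate about a hundredfold too small. I need a 10 µl count from each mixed well after the run, and then rate / (sperm per µl × 2 µl).

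But I don't know that they stay evenly spread. If older males' sperm sank more, extra cells under the sensor could hide a real decline, even with flat traces. So I must look for sediment before mixing to count.

First comes a pilot of eight drug-free cycles, then 1 µM each of rotenone and antimycin A. Should oxygen fail to recover, I'll try mixing longer or loading less. If raw oxygen returns fully each time, rates hold from cycle three and the inhibitors cut consumption, I'll run both ages without attachment.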